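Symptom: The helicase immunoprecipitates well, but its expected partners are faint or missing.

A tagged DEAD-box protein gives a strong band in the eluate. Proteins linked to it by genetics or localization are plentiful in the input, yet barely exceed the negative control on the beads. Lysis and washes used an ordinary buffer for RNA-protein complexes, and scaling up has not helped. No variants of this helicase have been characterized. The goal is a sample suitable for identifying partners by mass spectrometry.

Likely cause: These enzymes let go of substrates during ATP turnover, which can continue after lysis when magnesium is available. Removing the metal may preserve complexes that formed in the cell.

Remedy:

1. Keep full-length wild-type protein as the bait.
2. Prepare 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors. Leave out magnesium and ATP, and confirm that the beads withstand the reductant.
3. Lyse in this buffer, bind for one hour at 4°C, and wash three times with EDTA still present.
4. In parallel, process one small sample with 5 mM magnesium acetate instead of EDTA and another with magnesium plus ATP or AMP-PNP. Some partners bind only with nucleotide, whereas others are driven off by it. Include a negative control for each buffer.
5. Blot for an expected partner and divide its signal by that of recovered bait. Select the condition with the best enrichment over its control. If you cannot blot for a candidate, compare bait-specific bands by silver staining.
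6. For an open search, analyze samples both with and without nucleotide.
7. Confirm hits by reciprocal immunoprecipitation of endogenous proteins and pull-downs with purified helicase. A longer list may include more background.

Tempting fix: Copying the motif II E→Q mutation that traps Vasa complexes can make recovery worse. In another helicase, the same change may block hydrolysis and clamp RNA while weakening protein binding. Switch only if the mutant beats wild type in the test above.

Limits: The benefit of EDTA has been shown for very few helicases, and its size is uncertain. Evidence for mutant failure is narrower still, so rely on your own pilot. Do not chelate complexes that need divalent metals, including ribosomes, and restore magnesium before measuring activity.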